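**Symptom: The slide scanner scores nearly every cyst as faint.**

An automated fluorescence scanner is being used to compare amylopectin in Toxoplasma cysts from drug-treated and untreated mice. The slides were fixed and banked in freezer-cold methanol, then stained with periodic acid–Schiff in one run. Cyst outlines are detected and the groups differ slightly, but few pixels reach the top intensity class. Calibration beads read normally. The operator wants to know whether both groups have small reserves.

**Likely cause:** Fixing and banking cysts in methanol mutes this stain, whichever instrument reads it. Relative differences can persist while reserves look misleadingly small. Unlike glycogen, amylopectin needs no protection from dissolving.

**Remedy:** Give new slides 30 minutes in 4% paraformaldehyde in phosphate-buffered saline, then bank them in that buffer alone at 4 °C. Reset the exposure to avoid saturation, and analyze old and new intensities separately.

**Caution:** Evidence for the dimming is qualitative, so no correction factor exists. To confirm the cause, process one cyst suspension both ways and scan at identical settings.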